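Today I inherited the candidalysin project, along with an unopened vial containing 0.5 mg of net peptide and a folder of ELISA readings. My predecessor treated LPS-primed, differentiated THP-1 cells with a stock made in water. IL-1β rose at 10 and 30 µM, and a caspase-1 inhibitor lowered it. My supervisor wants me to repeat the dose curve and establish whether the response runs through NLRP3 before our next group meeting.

I first need to know what those cells were given. This peptide is hydrophobic, and water can leave much of it as 2–10 µm particles. That could explain both the high doses and the inhibitor effect, since ingested solids can switch on NLRP3 and caspase-1. Simply repeating the protocol would reproduce the ambiguity, and warming or vortexing is unlikely to help.

I'll put 151 µL of neat DMSO straight onto the new powder, giving 1 mM. From that I'll make 100× stocks in DMSO, dilute each 1:50 in serum-free medium, and add 50 µL to wells holding 50 µL. Controls also get 1% DMSO, provided the cells tolerate it.

I'll cover 0.1–10 µM, reading IL-1β and LDH at three hours. I expect to work near or below 1 µM, because heavier cytotoxicity may depress IL-1β.

Other groups disagree about this effect, so I'll view old and new preparations at 200×, then test each with 2 µM MCC950, added an hour ahead, using nigericin as a control. If only the particle-laden one is blocked, I'll suspect the preparation, leaving open what happens during infection.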